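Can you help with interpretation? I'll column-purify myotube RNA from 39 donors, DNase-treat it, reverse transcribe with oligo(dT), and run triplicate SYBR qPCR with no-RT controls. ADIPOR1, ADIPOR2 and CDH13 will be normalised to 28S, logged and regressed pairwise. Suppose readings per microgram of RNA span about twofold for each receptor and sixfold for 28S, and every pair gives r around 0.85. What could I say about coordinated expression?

The first thing I'd ask is whether 28S experiences the same errors as your receptors, since that is what allows normalisation to cancel them. It makes up a large, fairly constant fraction of total RNA, so its true amount per microgram can hardly vary sixfold. It also lacks a normal poly(A) tail. With oligo(dT), your receptor mRNAs are primed as intended, whereas 28S is copied through incidental mispriming or self-priming, which can vary between preparations. Tight triplicates and clean no-RT controls won't reveal this, because the variation is already in the cDNA.

Dividing by that reading adds the same error to all three genes. Each logged value is log receptor minus log 28S, so a donor with a low 28S reading appears high for everything. We can estimate the effect roughly, assuming similarly shaped distributions. Twofold is one log2 unit and sixfold is about 2.6, giving 28S about 6.7 times the variance of each receptor. If the receptors were independent of one another and of 28S, their normalised values would correlate at about 6.7/(6.7 + 1), or 0.87. That is essentially your result.

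Could 28S instead be correcting real differences in loading or reverse transcription yield? If those were sixfold, the receptors should swing similarly, yet they span only twofold. Most of the variation must therefore be particular to 28S.

You couldn't claim coordinated expression from these correlations, because the shared denominator alone would be expected to produce them. They don't rule out coordination either. First correlate the logged readings per microgram without 28S, bearing in mind that shared input and reverse transcription errors can still inflate those somewhat. Then remeasure against the geometric mean of several validated, stable polyadenylated references, and include an unrelated transcript as a negative control. Only correlations that survive this and exceed that control would support coordination.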